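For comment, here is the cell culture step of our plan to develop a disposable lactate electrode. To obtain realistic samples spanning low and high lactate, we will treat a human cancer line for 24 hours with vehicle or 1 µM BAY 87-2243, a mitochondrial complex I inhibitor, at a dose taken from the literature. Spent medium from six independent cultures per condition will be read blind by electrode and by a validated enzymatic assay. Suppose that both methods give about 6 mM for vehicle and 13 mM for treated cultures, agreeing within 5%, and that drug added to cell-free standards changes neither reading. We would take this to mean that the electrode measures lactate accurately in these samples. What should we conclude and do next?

Your conclusion depends on whether anything in these cultures could make the electrode agree with the reference while being wrong, so I looked at what the treatment changes besides lactate.

The inhibitor and its solvent are carried into the sample and could react at the electrode or inhibit a detection enzyme. Your cell-free standards show that the drug shifts neither reading, and a solvent effect would have appeared as disagreement in the vehicle samples. The drug might also have other targets at 1 µM, or kill some cells. That would matter for a claim about complex I, but you are using it only to generate lactate, and the reference measures how much is present regardless of its origin.

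Treated medium will probably be more acidic, contain less glucose and carry different metabolites, none of which drug-spiked standards reproduce. However, the comparison was made in the spent medium itself, so those differences were already challenging the electrode when it agreed within 5%. If your sensor uses lactate oxidase, oxygen shortage could flatten its response at high lactate, yet there is no meaningful sign of that at 13 mM.

Could both methods share an error? They might both use an enzyme, but the reference is validated, and an interferent would have to bias an electrochemical reading and a separate assay almost equally in two different media. Lactate dehydrogenase leaking from dead cells could alter lactate during storage, but that would change the sample's true content without making a faulty electrode look accurate. Blind reading of six independent cultures per condition also makes operator bias or luck an unconvincing explanation.

None of these objections survives, and I am confident in your interpretation as worded. The electrode measures lactate accurately in these spent media at about 6 and 13 mM, to within the agreement you observed. The culture step needs no additional controls. Accept it and move on to the ordinary next stage of development, establishing working range, reproducibility between electrode batches and shelf life for the samples the device is meant to serve.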